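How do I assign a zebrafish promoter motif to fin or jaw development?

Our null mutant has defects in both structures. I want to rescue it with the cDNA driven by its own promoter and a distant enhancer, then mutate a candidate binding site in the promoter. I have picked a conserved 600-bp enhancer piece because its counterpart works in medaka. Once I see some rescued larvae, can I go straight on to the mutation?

Compare enhancer lengths first. A piece cut close to the conserved core may give some rescue with almost no capacity to spare. Mutating a site that merely assists jaw expression could then eliminate jaw rescue and make the site look indispensable. Activity in medaka does not rule that out.

Build unmutated constructs with your 600-bp piece and with several kilobases of native zebrafish sequence around it. Keep everything else the same. Among transgenic null larvae, calculate the fraction with normal fins and, separately, the fraction with normal jaws, because success in one tissue can hide weakness in the other. Use independent insertions to allow for position effects. Put your mutation into the construct closest to wild type for both traits.

If the mutation abolishes both, retest with a longer enhancer fragment before assigning it both roles. Edit the endogenous site before claiming absolute necessity.

This precaution comes from the plant gene NIN in Lotus, where about 5 kb works well. It establishes no size for fish, so let your own comparison decide.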